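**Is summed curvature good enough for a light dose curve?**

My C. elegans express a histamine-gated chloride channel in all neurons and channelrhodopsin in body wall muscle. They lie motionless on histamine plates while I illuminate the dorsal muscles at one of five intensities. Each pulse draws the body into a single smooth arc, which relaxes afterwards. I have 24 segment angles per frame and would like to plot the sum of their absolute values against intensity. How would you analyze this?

Subtract each worm's resting value from its summed absolute angle during the pulse, and use that difference as your response. Resting shapes vary, so take the baseline just before every pulse and use the same response window at all intensities.

Average repeats within each animal, then plot the means against measured light intensity, with confidence intervals across animals. Fit a saturating curve if the responses level off. Check that the body relaxes fully between pulses, discard frames where the skeleton is wrong, and include controls raised without retinal.

This sum can mislead in crawling worms, where it contains both rhythmic undulation and turning. Those tend to change in opposite directions and can offset each other, so people separate them by reconstructing the wave from the first two postural principal components and measuring the remainder on its own. Your animals start motionless and form one arc. They have no undulation to lose as the arc deepens, so there is nothing to separate. Go ahead with the plot you proposed.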